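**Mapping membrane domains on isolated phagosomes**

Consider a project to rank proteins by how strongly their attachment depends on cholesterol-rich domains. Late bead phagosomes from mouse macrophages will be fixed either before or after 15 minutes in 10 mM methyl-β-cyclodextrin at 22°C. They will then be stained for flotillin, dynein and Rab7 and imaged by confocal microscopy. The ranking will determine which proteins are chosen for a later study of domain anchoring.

Conventionally, one outlines phagosomes in the Rab7 channel and scales other signals to it, but extraction alters that reference. Rab7 and flotillin both fall by about half, while dynein remains on the membrane in a more even layer. Scaling therefore hides the flotillin loss and invents a dynein gain. Counting bright puncta also misleads, since dispersed dynein can slip below the threshold.

Instead, outline each bead in transmitted light and sum the background-corrected fluorescence around its whole surface, one channel at a time. Compare equal numbers of treated and mock-incubated phagosomes at fixed settings. Score patchiness separately from amount.

Is this procedure certain to give the right ranking? No. Staining can change with antibody access, small dynein losses may go unseen, and the response to extraction differs between laboratories. Check your own samples by blotting equal bead numbers from independent preparations.

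Once blots and images agree, rank proteins by loss per phagosome. Include dynein among the released proteins if its total falls. Otherwise, class it as retained and study its arrangement and activity.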